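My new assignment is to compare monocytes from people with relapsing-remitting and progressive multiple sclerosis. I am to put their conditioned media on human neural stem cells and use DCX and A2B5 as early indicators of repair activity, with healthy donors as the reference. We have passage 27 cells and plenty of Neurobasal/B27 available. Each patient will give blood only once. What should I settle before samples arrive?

Above all, I need a healthy reference that responds, or every disease stage could look equally inactive. The supplies on hand are a poor bet. In the embryonic stem cell-derived line for which this is established, healthy monocyte medium increases DCX and A2B5 in KnockOut DMEM/F-12/B27, while in Neurobasal/B27 it lowers KI67 without shifting either. Passage 27 also falls in the range where that line's A2B5 response is absent, though DCX still rises.

I therefore want cells below passage 10. I cannot assume that patient monocytes follow the healthy pattern, so I will reserve enough of each sample for both bases.

Conditioning will take 48 hours without serum, at 2 × 10^5 CD14+ cells per 200 µl, followed by a viability check. Plates will carry 5%, 12.5% and 25% doses, matched cell-free controls and a known differentiation inducer. I will replace 80% of the medium on day 4 and take total and positive counts on day 8.

I am requesting an early vial today and will schedule patients after healthy-donor medium gives a rise.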